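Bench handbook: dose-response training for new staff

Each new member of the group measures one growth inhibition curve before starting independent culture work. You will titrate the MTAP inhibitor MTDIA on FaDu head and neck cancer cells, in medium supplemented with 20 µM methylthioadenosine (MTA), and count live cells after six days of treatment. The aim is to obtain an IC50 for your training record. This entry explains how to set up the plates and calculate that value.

Six days is enough for this exercise. Short MTDIA assays mislead when they are used to call a line resistant: prostate cancer lines given MTA look insensitive at four to six days and respond at nanomolar doses by day 12. Here the cells are FaDu, which respond within six days when MTA is supplied, so the usual schedule applies.

1. Seed 125,000 cells per well in six-well plates, in 2 mL of their usual complete medium. Prepare three wells per condition so that you can see how consistent your handling is.

2. Leave the plates for 24 hours. This lets the cells attach before they meet the drug.

3. Add MTDIA in tenfold steps from 1 nM to 1 mM, with 20 µM MTA in every well. Give the reference wells MTA and vehicle, so that the inhibitor is the only difference. Call this day 0.

4. Replace the medium and both compounds on day 2, to keep nutrients and exposure steady.

5. On day 4, trypsinize each well and move its cells into a larger vessel with fresh medium and compounds. This keeps crowding from limiting growth in the reference cultures.

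6. On day 6, harvest each culture and count cells that exclude trypan blue. Multiply the concentration by the suspension volume, allowing for the dye dilution, to obtain total live cells.

7. Divide each total by the mean of the reference cultures and plot the percentages against log dose. The absolute IC50 is the concentration at which the fitted curve crosses 50%.

8. Write the duration and MTA concentration beside the value, because they are part of what was measured.

Finish the experiment on day 6 and enter the result in your training record as the six-day FaDu IC50 with 20 µM MTA.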